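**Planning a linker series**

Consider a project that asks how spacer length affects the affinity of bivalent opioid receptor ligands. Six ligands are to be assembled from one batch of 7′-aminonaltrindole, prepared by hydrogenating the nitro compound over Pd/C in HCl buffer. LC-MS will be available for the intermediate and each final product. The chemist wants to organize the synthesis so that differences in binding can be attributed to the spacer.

Change the reduction before making the shared intermediate. In HCl buffer, Pd/C hydrogenation converts part of this substrate to a monochlorinated amine. Since that impurity could couple as well, one batch might contaminate all six ligands and complicate their comparison.

Raney nickel with hydrazine gives clean amine in good yield, with less time and expense. To 690 mg of nitro compound in 30 mL of ethanol, add 2 teaspoons of wet catalyst in portions, followed by 561 μL of hydrazine (7.7 equivalents), drop by drop. Stir under nitrogen for 1 hour at room temperature with a gas outlet, then filter. Hydrazine's toxicity requires a hood, and the cake must stay wet to prevent ignition.

Where these reagents are unsuitable, try the free base with Pd/C in acetic acid. The yield is good and chlorination should be prevented, but verify this by looking for a separate LC-MS peak at m/z 464/466 in a 3:1 ratio. Divide the batch among the six couplings once that peak is shown to be absent.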